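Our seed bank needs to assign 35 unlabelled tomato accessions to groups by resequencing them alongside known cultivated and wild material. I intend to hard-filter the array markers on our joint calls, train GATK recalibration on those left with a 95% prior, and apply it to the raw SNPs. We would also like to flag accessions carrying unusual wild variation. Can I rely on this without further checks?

Yes, use it as your default for the assignments. Remove markers with QD < 2, FS > 60, MQ < 40 or SOR > 3, set the survivors as training and truth at Phred 13, and take the 99.9% tranche. In cultivated and wild tomato, over the region where this is established, SNPs on which methods disagree match a hard-filtered benchmark's clusters better this way than with supplied markers or plain hard filtering. Most SNPs pass regardless, so your overall groups may not get sharper.

Flagging unusual variation does need a check, because cleaning could drop real variants from divergent plants. Recalibrate again with the full marker list at the same prior and tranche. Compare linkage disequilibrium at the newly passing SNPs with that at shared SNPs of similar frequency and missingness. Leave out the newcomers if they are sparse or noisier. If they are numerous and equally good, validate several from your most divergent accessions and keep the set if confirmed.

Go ahead with the assignments now, and run the comparison before issuing the flags.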